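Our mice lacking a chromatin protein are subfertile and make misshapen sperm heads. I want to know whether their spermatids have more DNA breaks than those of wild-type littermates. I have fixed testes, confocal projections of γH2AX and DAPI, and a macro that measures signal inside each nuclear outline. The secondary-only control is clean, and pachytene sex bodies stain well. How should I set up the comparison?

Add an acrosome marker before running the macro. Anti-γH2AX may bind the developing acrosome, and misshapen heads may have altered acrosomes. A nuclear outline could then capture different amounts of acrosomal signal in each genotype, creating or hiding a difference. This cross-reaction is unproven, and some labs see no such signal in round spermatids, so test your own tissue. A secondary-only slide lacks the antibody in question, while sex bodies say nothing about what else it binds.

1. Label fresh sections with anti-γH2AX, DAPI and about 5 µg/mL peanut agglutinin. Choose well-separated dyes, scan sequentially and include single-stain slides.
2. Take stacks about 0.3 µm apart. Work from single planes and orthogonal views, because your projections superimpose acrosome and chromatin.
3. Survey every stage in wild types for γH2AX tracing the acrosomal granule, cap or ridge, especially VIII and X–XI. Inspect the mutants too.
4. Where a stage shows overlap, dilate the acrosome mask by the measured blur, more in depth than laterally, and remove it from the DAPI mask. Keep whole nuclei at other stages.
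5. Count a round spermatid as positive only for a focus in the retained region. Try twice nucleoplasmic background in two planes, then calibrate with untreated and irradiated testis. List cells with inseparable signals as unscorable.
6. Measure mean background-subtracted intensity in that region for elongating cells. Match steps between genotypes, because normal remodeling produces real γH2AX at roughly steps 9–12.
7. Wherever you masked, recalculate each animal's result with no mask and with a wider one. Give excluded volume and unscorable counts by genotype.

A genotype effect that vanishes with masking may be acrosomal. Whether or not masking proves necessary, support any remaining effect with a different γH2AX antibody and a TUNEL or comet assay.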